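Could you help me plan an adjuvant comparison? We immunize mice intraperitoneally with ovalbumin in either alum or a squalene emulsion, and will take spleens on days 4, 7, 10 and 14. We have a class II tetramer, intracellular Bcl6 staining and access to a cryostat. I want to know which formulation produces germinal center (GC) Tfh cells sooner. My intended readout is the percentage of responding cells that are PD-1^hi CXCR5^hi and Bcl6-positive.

Cells can enter that readout at two different stages. Priming by dendritic cells gives them moderate Bcl6, and some become very bright for PD-1 and CXCR5 before any GC exists. Maximal Bcl6 comes later and depends on B cells. Both stages score positive, so an adjuvant that simply expands the early population could appear to be the faster one.

This picture comes from influenza-draining nodes, and reports from other groups are mixed. Run a pilot to see whether Bcl6 rises within the gate in your spleens, by what factor, and when. Then use this plan.

1. At every harvest, count GC B cells in part of each spleen and section the remainder for GL7+ IgD-negative areas. Each adjuvant may have its own schedule.
2. Assign tetramer-positive CD44^hi CD4+ cells to fixed CXCR5-negative, intermediate and high gates.
3. Make Bcl6 mean fluorescence intensity your main measurement, including naive cells from the same tube. Keep staining and settings consistent.
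4. Subtract the naive value from both the high and intermediate values, then divide the first difference by the second. Expect roughly 1 before GCs and considerably more at their peak. Keep the raw intensities in the report, because an adjuvant could shift the denominator.
5. Score GC-Tfh onset only when the high gate clearly outshines the intermediate gate for Bcl6 and that spleen contains GCs. This decides your comparison. Confirm that GC-Tfh frequency follows GC B cells, remembering that Bcl6 can fall as GCs wane.
6. Once expansion subsides, examine Tigit and IL-7Rα in the intermediate gate. Cells with only Tigit lean toward GC-Tfh, and those with only IL-7Rα lean toward memory. Look for increasing Bcl6 across Tigit-negative, Tigit+ and GC-Tfh cells. Skip this early on, when nearly all responders may express Tigit.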